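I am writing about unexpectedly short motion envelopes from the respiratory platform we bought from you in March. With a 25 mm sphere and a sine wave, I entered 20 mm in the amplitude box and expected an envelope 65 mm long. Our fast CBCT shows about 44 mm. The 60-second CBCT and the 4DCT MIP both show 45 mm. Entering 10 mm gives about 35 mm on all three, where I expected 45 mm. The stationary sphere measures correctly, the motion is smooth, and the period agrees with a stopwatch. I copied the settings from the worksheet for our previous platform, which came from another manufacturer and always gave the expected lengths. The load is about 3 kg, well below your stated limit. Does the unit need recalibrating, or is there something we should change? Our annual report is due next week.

Your unit shouldn't need recalibrating. The results show that it treats amplitude as peak-to-peak travel, whereas your old worksheet assumes displacement either side of centre. A 25 mm sphere plus 20 mm of travel gives 45 mm, and 10 mm gives 35 mm, just as you measured. The 1 mm shortfall on fast CBCT is within normal measurement uncertainty.

1. Enter 40 mm for a 65 mm envelope, or 20 mm for 45 mm, checking the travel limit and clearance first.
2. Confirm the travel with a pointer and ruler. At 40 mm, use the 60-second CBCT to check the envelope, since a fast scan catches each position in few projections and may read short with travel this large.
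3. Relabel the worksheet values as peak to peak.

Your existing scans are valid for the report if you state the motion as ±10 mm and ±5 mm. You only need to rescan to match previous years' excursions.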